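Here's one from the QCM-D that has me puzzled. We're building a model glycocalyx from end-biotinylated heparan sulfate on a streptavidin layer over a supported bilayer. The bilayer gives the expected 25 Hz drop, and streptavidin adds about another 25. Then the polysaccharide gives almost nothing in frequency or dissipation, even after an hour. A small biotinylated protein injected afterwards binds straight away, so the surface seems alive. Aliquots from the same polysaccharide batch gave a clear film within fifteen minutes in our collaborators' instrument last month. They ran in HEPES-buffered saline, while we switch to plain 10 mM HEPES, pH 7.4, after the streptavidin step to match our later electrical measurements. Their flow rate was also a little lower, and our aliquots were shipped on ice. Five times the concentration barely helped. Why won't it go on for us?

It's almost certainly the missing salt. Heparan sulfate is highly negatively charged, and streptavidin is mildly negative at pH 7.4. Going from saline to 10 mM HEPES increases the screening length from about 0.8 nm to around 5 nm, so the chains are repelled by the surface and by any chains already attached. A small protein faces much less of a barrier, and extra polysaccharide does little to overcome it.

Graft in 10 mM HEPES with 150 mM NaCl, at your collaborators' concentration, until the signal plateaus, probably in 15–30 minutes. Rinse in saline and only then switch to plain HEPES. The biotin anchors will hold, although the chains should stretch and change both frequency and dissipation. Record baselines in both buffers on the streptavidin layer beforehand, so you can separate the buffer shift from the film's response. Returning to saline at the end should restore the grafted signal and confirm that nothing was lost.

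That run is also the quickest diagnosis. Use a fresh surface, since your test protein has occupied sites on the old one. If you have parallel modules, run the same aliquot in both buffers. For a denser film, try grafting at 300–500 mM NaCl.

If it fails in saline too, I'd look at the aliquots. Free biotin can outcompete the slower chains, but your protein binding afterwards argues strongly against that. Shipping on ice is unlikely to hurt the polysaccharide itself, though some end linkages, particularly hydrazones, hydrolyse during storage in solution. Ask your collaborators to rerun a retained aliquot alongside one of yours, and if the label has gone, rebiotinylate by oxime ligation and desalt thoroughly. The small difference in flow rate wouldn't explain an absent film, so leave that as it is.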